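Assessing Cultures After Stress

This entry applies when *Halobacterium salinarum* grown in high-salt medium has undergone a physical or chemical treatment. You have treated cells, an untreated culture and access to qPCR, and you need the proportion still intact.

1. Transfer cells into 2 M NaCl, 25 mM KCl and 15% sucrose. Brine weakens propidium monoazide (PMA), while unsupported dilution risks lysis.
2. Give 5 mM EDTA 10 minutes to disaggregate the S-layer. Skipping this leaves only about 6 cycles of dead-cell suppression.
3. Incubate half with 50 µM PMA, then illuminate both halves, blocking dye-exposed DNA.
4. Amplify about 580 bp, because short targets leave roughly 3 cycles.
5. Calculate 2^−(sample Ct shift − live shift). Validation covers one strain, so require live shifts near zero and killed shifts of at least 10.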